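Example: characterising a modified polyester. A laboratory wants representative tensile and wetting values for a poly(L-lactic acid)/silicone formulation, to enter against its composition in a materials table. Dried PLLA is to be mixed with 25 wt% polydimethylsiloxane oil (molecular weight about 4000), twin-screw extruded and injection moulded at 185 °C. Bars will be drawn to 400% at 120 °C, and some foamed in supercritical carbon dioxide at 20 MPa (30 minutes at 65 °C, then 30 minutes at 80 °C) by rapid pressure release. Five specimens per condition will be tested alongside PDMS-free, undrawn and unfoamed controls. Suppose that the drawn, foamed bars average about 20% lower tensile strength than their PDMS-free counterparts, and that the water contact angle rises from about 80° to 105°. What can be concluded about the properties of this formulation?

I notice that tabulating properties against composition assumes a solid that retains its ingredients and has a stable surface. Does this one? PDMS of molecular weight 4000 is a thin, unreactive oil, immiscible with PLLA. Fine droplets could still give representative values, but 25 wt% is far above the usual few percent used as an additive. With such mismatched viscosities, I expect screw slippage, coalescence and oil bleeding out. Hot drawing encourages further migration, and supercritical carbon dioxide can mobilise and extract silicone. Losing a substantial fraction is plausible, and five bars could agree while sharing that loss.

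Contact angle senses only the outermost layer. Since 105° is about the value for silicone itself, a trace of exuded oil could explain it at almost any bulk loading. Likewise, the 20% strength loss could reflect oil pockets or different foam density.

I conclude only that these processed bars are weaker and probably silicone-coated. I would not enter the values as properties of a uniform 25% blend. I would first measure retained PDMS by NMR after each step and at several positions, examine cross-sections, measure density, and repeat the contact angles after a brief hexane rinse. The table should give measured composition and processing history.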